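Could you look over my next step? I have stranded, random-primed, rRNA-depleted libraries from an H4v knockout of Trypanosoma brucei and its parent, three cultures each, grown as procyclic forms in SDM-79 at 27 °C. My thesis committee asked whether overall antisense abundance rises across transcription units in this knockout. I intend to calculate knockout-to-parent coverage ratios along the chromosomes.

Go ahead as planned. Depleted libraries can mislead when base J loss produces local antisense peaks, which take poly(A) selection to see. Procyclic cells have no J to lose, and your libraries suit the broad change your committee asked about.

Count each strand in 5 kb windows every 1 kb, normalize per million mapped reads, and plot knockout over parent with unit boundaries marked. Check replicate agreement and sense coverage. Describe the outcome as steady-state antisense in depleted RNA, without assuming that its size will match bloodstream forms.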